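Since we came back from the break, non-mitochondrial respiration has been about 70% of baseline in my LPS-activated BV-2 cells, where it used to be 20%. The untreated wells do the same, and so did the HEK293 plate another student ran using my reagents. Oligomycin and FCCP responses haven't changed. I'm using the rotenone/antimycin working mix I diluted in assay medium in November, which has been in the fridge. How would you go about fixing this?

Your rotenone/antimycin mix has almost certainly lost potency, since both compounds keep poorly in aqueous medium and stick to plastic. Discard it and dilute a new kit vial or frozen stocks on the day, for 0.5 µM of each in the well.

To confirm, compare old and fresh mixes in a few untreated wells. Fresh should bring you back to about 20%. If it doesn't, check the dilution and that the port emptied, then replace the stocks. Keep single-use DMSO aliquots at −20 °C, away from light.

Repeat the affected runs and tell the other student, because basal, maximal, leak and coupling efficiency values all depend on that subtraction. ATP-linked respiration and absolute spare capacity are still usable.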